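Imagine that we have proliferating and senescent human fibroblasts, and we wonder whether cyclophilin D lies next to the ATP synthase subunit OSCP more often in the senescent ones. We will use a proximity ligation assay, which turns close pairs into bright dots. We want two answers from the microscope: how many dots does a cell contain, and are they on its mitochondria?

Most of us would first add MitoTracker to everything and get both answers from one image. The trouble is that people at the bench see fewer dots in loaded cells, and we cannot put a figure on the drop. Perhaps the dye interferes with amplification. Perhaps some or all of it comes from viewing stained cells in one plane while counting unstained cells in projection. The experience is with IF1 and β-F1-ATPase in HCT116 cells, so for our fibroblasts it is a warning to take care.

Here is a precaution that works around both possibilities, although it is not proven to count better. Plate two sets of each population. Include unstained controls with one primary antibody left out and, ideally, cells missing one target. Give just one set MitoTracker Red CM-H2XRos, at 500 nM for 30 minutes, while it is alive.

From then on, treat them alike. Fix in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, block, and leave the primaries on overnight. Add the PLUS and MINUS probes, ligate, amplify, and mount in DAPI.

How many dots are there? Go to the set without dye, scan the full depth of the cells, and make maximum projections. Let the negative controls set one threshold for every image, and divide dots by nuclei.

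Where are they? Go to the stained set and look at one slice at a time, since a projection makes things overlap that never touched.

Remember, too, that a senescent cell might simply hold more mitochondria. Measure MitoTracker volume, or immunostained area if membrane potential differs, because uptake depends on potential. If content differs, also give mean dots per cell over mean content per cell.

So we will compare the two populations using unstained projections, and show location using their stained neighbors.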